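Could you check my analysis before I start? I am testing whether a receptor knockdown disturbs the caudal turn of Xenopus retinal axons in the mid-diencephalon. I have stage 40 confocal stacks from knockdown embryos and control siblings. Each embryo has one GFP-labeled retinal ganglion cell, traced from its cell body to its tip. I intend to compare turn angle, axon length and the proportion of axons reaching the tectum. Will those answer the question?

Yes, those scores suit your experiment. They become misleading in a bulk-filled tract, where axons that reach the tectum can supply a normal angle and length while many others sit unnoticed at the turn. You have one fully traced axon per embryo, so no successful neighbor can conceal a failure. An axon that stops will appear directly in your table as short and as having missed the target.

Code the files so that you score blind, and define the turn from anatomical landmarks in the controls. Measure each axon's length from a fixed point, such as the chiasm, and record whether its tip lies in the tectum. Measure the angle for every axon that extends far enough past the turn to have one. Keep the others in the length and arrival analyses, and note where they end or stray.

Then compare knockdowns with their siblings, treating each embryo as one observation and allowing for clutch. Report the arrival proportions with confidence intervals, alongside the distributions of length and angle.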